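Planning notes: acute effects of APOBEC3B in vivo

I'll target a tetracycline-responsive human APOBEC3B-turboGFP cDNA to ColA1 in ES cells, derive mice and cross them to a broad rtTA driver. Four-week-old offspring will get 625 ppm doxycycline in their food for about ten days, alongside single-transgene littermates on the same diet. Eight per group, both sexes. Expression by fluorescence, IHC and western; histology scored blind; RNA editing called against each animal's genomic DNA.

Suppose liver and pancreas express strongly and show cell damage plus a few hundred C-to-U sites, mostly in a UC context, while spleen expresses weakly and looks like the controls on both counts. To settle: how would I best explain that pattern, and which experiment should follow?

Damage and editing both track expression, with spleen as the low-dose comparison. The littermates cover doxycycline exposure, and matched genomic DNA excludes inherited variants as the source of the calls.

Could the turboGFP fusion be present but catalytically dead? A dead enzyme wouldn't generate hundreds of C-to-U sites above controls, in APOBEC3B's preferred UC context, specifically in the tissues that express it strongly. The fusion is evidently active, and the normal spleen is most simply explained by too little enzyme.

What remains open is whether deamination causes the damage, since heavy expression of a nucleic-acid-binding protein could also stress cells. Editing alone doesn't identify RNA as the harmful target either, because APOBEC3B also deaminates DNA.

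My best explanation is dose-dependent APOBEC3B activity, editing RNA and probably driving injury where expression is high. Next I'll make the catalytically inactive E255A fusion at ColA1, with the same driver and diet, and confirm comparable protein levels. Editing should disappear, and if the damage goes too, the injury requires deaminase activity.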